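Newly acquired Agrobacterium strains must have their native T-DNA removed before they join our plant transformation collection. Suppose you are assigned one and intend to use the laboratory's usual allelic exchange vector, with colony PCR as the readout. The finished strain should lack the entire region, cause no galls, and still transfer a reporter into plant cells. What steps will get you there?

A suicide vector can give no detectable crossovers, and stronger counterselection cannot repair that. Both this failure and the workaround below are known for Chry5 T-DNA, so let the first two steps decide for other strains.

1. As soon as the work stalls, compare selective plates of cells given no DNA, the donor, or a replicating plasmid with the same resistance. Replace the marker if untreated cells grow, and improve delivery if the replicating control is sparse.
2. Test donor colonies by junction PCR. Finish conventionally with any integrants, since that leaves no FRT scar. Continue below when the controls are good and integrants are absent.
3. Put sacB and a red chromoprotein on a replicating pVS1 backbone without T-DNA borders, so that the backbone can be seen and selected against.
4. Add 1-kb arms matching DNA beyond the outermost borders. Between them, put spectinomycin resistance and GFP, together flanked by directly repeated FRT sites for later removal.
5. Confirm that the parent is spectinomycin-sensitive, so that growth is meaningful. Electroporate and select on 100 µg/mL spectinomycin for three days at 28°C.
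6. Grow about eight colonies separately overnight in antibiotic-free liquid to allow plasmid loss.
7. Plate on M9 with spectinomycin and 10% sucrose, which favors cells that keep the cassette and lose the backbone.
8. Let color develop, then restreak green colonies lacking red. Surviving sucrose does not by itself prove that the backbone is gone.
9. Run PCR with primers outside both arms to establish replacement at the target.
10. Excise the cassette with an unstable Flp plasmid, leaving one FRT scar. Confirm by PCR and loss of green, then grow without antibiotics and verify that the Flp plasmid is lost.
11. Sequence the genome and test for galls, with the parent as positive control. Assay reporter delivery separately, because a strain unable to transfer DNA would also be gall-free.

Deposit the strain once it passes all three final checks.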